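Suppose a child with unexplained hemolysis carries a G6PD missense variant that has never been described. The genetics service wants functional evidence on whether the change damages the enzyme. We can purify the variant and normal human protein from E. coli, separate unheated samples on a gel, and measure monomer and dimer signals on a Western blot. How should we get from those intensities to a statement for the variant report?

Start with how a lane is produced. Protein at 850 nM sits in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C. It is mixed with Laemmli buffer from which SDS and reductant are omitted, then run immediately, unboiled, on an SDS gel. The blot thus records what survives electrophoresis, which need not match what was assembled in solution.

Fully active human wild type emerges from this treatment about seven-tenths monomer. Some severe variants emerge with less monomer and more of the slowest of three bands near 116 kDa, yet have little or no activity. It follows that total dimer cannot measure enzyme health, and that pooling the three bands blurs the informative one.

Let M be the background-corrected monomer signal, and D1, D2 and D3 the dimer-region signals from fastest to slowest, all within the blot's linear range. Dividing by their sum adjusts for loading:

T = M + D1 + D2 + D3

m = M / T

s = D3 / T

Because the fractions depend on conditions, subtract the wild-type values from the same gel:

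Δm = m(variant) − m(wild type)

Δs = s(variant) − s(wild type)

The suspicious result is a positive Δs with a negative Δm, sustained over three or more repeats.

Laboratories disagree on this behavior, so establish those signs locally before scoring the child's variant. Run a recognized Class I variant against wild type and measure activity in both preparations. If the differences vanish or change sign, set the blot aside and use activity, thermostability and the presence of tetramer on size exclusion.

If the controls behave, the same shift in the new variant suggests a defect for an enzyme assay to confirm. Differences near zero cannot clear it, since most milder variants give that result too.

Report impaired function if activity or thermostability is clearly reduced, and report normal behavior in these assays only if both match wild type.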